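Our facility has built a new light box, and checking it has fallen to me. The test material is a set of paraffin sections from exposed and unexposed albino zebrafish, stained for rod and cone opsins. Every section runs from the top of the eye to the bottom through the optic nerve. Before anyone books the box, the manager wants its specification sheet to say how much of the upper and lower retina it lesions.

I need equal halves for this, and the nerve won't provide them because it exits ventrally. Any damage between it and the retina's middle would be credited to the upper half, possibly flipping my answer for rods. I'll trace the entire arc, bisect it, and measure how much of each subtype's lesion lies on either side, as a percentage of the half-arc. Borders will follow fixed thresholds against the unexposed eyes. I can't assume that albinos under new lamps match pigmented fish, so these tracings must tell me the direction.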